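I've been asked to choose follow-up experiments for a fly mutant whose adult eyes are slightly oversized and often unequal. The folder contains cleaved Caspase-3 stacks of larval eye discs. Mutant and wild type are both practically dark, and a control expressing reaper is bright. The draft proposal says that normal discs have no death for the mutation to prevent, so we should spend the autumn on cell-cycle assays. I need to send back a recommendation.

The whole choice rests on wild type having little death to lose. Do I know that? The reaper control shows that this antibody sees provoked apoptosis, which it can do while missing normal apoptosis. If that is happening here, a mutant that has lost its normal death would look exactly like wild type.

Anti-cleaved Dcp-1 can show dying progenitors in a strip just ahead of the furrow where Caspase-3 shows little, and losing that death could plausibly enlarge eyes. The strip is not well established, though. Some labs find normal discs almost unlabeled with Dcp-1 too, and the discrepancy is unresolved. I have to check our background.

I'll request Dcp-1 at 1:200 plus phalloidin on both genotypes, with matched confocal settings and one threshold. For each maximum projection, I'll divide positive area by total area within the eye field anterior to the furrow. Any wild-type signal should collapse when *reaper*, *hid* and *grim* are knocked down together.

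A specific signal that drops in the mutant would make survival worth pursuing. Two dark genotypes would leave the question open. I'll recommend doing this stain before we commit the autumn.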